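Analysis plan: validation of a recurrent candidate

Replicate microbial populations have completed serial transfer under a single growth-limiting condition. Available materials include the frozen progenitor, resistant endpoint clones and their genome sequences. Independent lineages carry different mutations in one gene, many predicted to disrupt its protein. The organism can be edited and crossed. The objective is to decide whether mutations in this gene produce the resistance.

The usual first move would be to delete the gene and look for resistance. That often works, but it assumes that the selected alleles equal complete loss. A deletion can instead be hypersensitive under the selecting condition while resembling those alleles on related stresses and pathway reporters. Since the frequency of such reversals is unknown, equivalence will be tested.

Construction priority will go to exact copies of several observed alleles, covering missense and apparently null changes, each at the progenitor's native locus. Wild-type controls will receive identical marker insertions where needed.

The deciding readout will be growth of tenfold dilution spots on the selecting medium, with unstressed plates alongside. Every plate will hold the progenitor, a reconstruction, its source clone and, if available, the deletion. Agreement between reconstruction and source clone will establish sufficiency. Poor growth of the deletion will not overturn that finding.

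For independent support, we will backcross and sequence pools of about twenty resistant and twenty sensitive progeny. Causal or tightly linked variants should approach 100% and 0% of reads respectively. This cross will also guide follow-up of incomplete reconstructions.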